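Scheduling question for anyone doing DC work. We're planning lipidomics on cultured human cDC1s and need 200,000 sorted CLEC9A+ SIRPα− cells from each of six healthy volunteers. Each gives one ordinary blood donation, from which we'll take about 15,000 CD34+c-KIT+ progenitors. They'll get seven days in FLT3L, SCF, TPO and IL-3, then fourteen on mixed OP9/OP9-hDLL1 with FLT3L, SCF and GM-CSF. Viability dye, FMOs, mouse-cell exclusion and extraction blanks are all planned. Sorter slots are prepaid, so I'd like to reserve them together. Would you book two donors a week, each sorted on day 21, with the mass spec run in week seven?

Getting 200,000 sorted cells from 15,000 progenitors means recovering about thirteen cDC1s per starting cell. If harvesting, staining and sorting together lose a third to a half, the cultures must produce roughly twenty to twenty-seven, and they must do so for every donor.

The calendar itself works. Pairs started in weeks one to three are sorted in weeks four to six, and frozen samples can be run together in week seven. Mouse-cell exclusion addresses intact feeders, the viability dye and FMOs support the gate, and blanks reveal extraction background. Yet all of those could behave perfectly while the collection tube holds only 40,000 cells.

Is that a serious possibility with this culture? The design is biologically sensible, since the first week expands progenitors and Notch ligand with FLT3L favors cDC1 development. But these are progenitors from ordinary adult blood, which generally proliferate less than those from cord blood and vary considerably between people. Total expansion is also not cDC1 output, because other myeloid cells will occupy part of the culture. As an illustration, twentyfold overall growth with 20% in the gate gives 60,000 cells before losses, whereas two-hundredfold growth gives 600,000. Nothing supplied tells me which is closer for this laboratory's feeders and donors.

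Could a shortfall be repaired along the way? Pooling would sacrifice the six independent donors, another full donation would not be available promptly, and extending the culture would miss the slot and might change the lipid profile. Worse, all six cultures would have been started before the first sort exposed the problem. The target may be attainable, but block booking puts every donation and prepaid slot on the same unmeasured yield.

I would reserve only the first pair's sort and take those two donors through the complete protocol, counting the cells actually recovered. If both comfortably exceed 200,000, keep their samples frozen and book the other four at two a week, with a later mass spec date. If either falls short, use that yield to increase the progenitor input or scale down the lipidomics before paying for more slots.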